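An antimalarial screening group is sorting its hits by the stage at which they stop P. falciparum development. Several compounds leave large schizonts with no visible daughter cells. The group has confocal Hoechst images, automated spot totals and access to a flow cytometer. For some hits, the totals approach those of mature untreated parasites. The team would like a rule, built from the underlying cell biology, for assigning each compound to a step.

Making merozoites requires DNA replication, chromosome segregation, nuclear division and segmentation. A usable rule follows from asking which of these changes each signal.

Replication raises total fluorescence. Segregation splits that fluorescence into spots, but does so inside an intact envelope. The final nuclear division, which accompanies segmentation, then partitions DNA masses that were already apart. It need not add any spots, so their total can look nearly normal when it fails.

In symbols, suppose a nuclei hold one focus and b nuclei hold two. Then foci = a + 2b, while nuclei = a + b. Counting spots overstates nuclear number by b, up to about twofold when only the last division is blocked. Better confocal resolution of DNA leaves this ambiguity intact.

Each process therefore needs its own readout. For nuclei, count nuclear bodies on Giemsa thin smears, sampling every two hours until after untreated parasites mature to catch delays. Record merozoites separately. For segregation, stain a matching late aliquot with Hoechst 33342 for ten minutes at 37°C and count foci. For replication, compare schizont Hoechst histograms and mean intensity by cytometry.

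Start with 100 schizonts per stain and treatment in each of three independent experiments. Give both counts identical bins. P. falciparum makes more merozoites than P. berghei, so use its own mature controls to set a top bin that generally requires the final division. In segmented controls b is zero, and the stains should roughly agree. Otherwise, revisit the scoring.

Now compare treated with untreated within each readout. Reductions in all three suggest unfinished replication. Normal DNA with both counts reduced suggests impaired segregation. A reduction mainly in Giemsa nuclei suggests failed final division, and no reduction suggests segmentation alone.

These assignments are provisional. Support is slight and comes from another species, and Giemsa may merge tightly packed nuclei. Report both counts and check by envelope imaging.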